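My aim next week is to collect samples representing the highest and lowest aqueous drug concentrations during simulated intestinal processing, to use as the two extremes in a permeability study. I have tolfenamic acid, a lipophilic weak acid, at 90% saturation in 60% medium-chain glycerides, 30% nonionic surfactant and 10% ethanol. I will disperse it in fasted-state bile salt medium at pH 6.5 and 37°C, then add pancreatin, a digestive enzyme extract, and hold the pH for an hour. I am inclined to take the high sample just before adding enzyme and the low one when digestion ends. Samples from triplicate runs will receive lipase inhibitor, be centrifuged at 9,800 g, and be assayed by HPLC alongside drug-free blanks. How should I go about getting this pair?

Taking the high sample first assumes that digestion destroys solubilizing capacity and precipitates the drug. That is plausible at 90% saturation, since ethanol leaves on dilution and medium-chain digestion products are fairly water soluble. But tolfenamic acid is largely ionized in water at pH 6.5, and its anion is readily taken up by bile salt micelles. It may therefore precipitate much less than a neutral drug would.

We also have to consider what the centrifuge gives us at each time. Before enzyme, much of the drug may sit in glyceride droplets. Large droplets will cream at 9,800 g and remove drug from the aqueous layer, while fine ones will remain and be counted as aqueous. After digestion, much of that oil has become fatty acids and monoglycerides, which join the bile salts in mixed micelles and vesicles that can carry drug into the sampled layer. Aqueous concentration could thus rise as oil disappears, fall as drug precipitates, or peak in between. Our intended high sample could even be the lowest, and the composition alone cannot tell us which process wins.

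Continued lipolysis during handling would blur the time points, but the inhibitor deals with that. Pancreatin and digestion products add material to the later samples that might interfere with HPLC, but the drug-free blanks should reveal it. Neither gives us reason to change anything.

The risk that these two times miss the extremes, or reverse them, seems substantial, although we cannot be sure of the direction. We should let measured concentrations choose the pair. In the triplicate runs, we would sample during dispersion, just before enzyme, and at about 5, 15, 30, 45 and 60 minutes, assaying the aqueous layer clear of any cream or pellet. We would then collect fresh material at the observed maximum and minimum and reassay it immediately before the permeability study, because a supersaturated sample can lose dissolved drug while it waits.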